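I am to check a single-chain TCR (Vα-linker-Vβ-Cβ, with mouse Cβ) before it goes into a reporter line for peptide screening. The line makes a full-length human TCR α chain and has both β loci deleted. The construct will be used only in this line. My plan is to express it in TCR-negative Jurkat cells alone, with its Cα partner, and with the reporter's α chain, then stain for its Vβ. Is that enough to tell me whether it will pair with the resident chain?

I should first ask whether my test cells resemble the host. In TCR-negative cells, a lone α can carry this kind of construct to the surface without its intended Cα. A full-length human β can take most of that human α away, so a test without β can make a usable construct look bad. If these were going into ordinary T cells, I would test with and without β and then confirm in primary cells.

But the reporter has no β loci. Its α will meet my construct without a rival, just as it does in my planned test. Adding β would model protection that this host cannot provide, and primary T cells would answer a question about cells we will never use.

The construct alone gives me background, and the Cα sample shows that it can be expressed. Since α chains vary widely, using the reporter's own is the right choice. Vβ staining above background with that α will mean that they pair. The plan is sound, and I will run it as written.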